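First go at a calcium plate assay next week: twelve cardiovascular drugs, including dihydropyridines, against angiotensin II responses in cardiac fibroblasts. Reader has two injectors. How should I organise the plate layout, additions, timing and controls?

I'd preincubate the drugs by pipette, use injector one for angiotensin II, and keep injector two for ionomycin as a final check on loading. Run a pilot first with 0.1 nM to 1 µM angiotensin II, and screen at about the EC80. Stimulate each well only once, because the receptor desensitises.

Seed early passage cells at about 10,000 per well in black, clear-bottom 96-well plates, and reduce the serum overnight once they are nearly confluent. Load with 2 to 4 µM Fluo-4 AM and 0.02% Pluronic in HBSS with calcium and 20 mM HEPES for 45 minutes at 37°C. Wash gently, read a drug-free baseline, then add drugs to a final 100 µl for 20 minutes. Fluo-4 suits this better than Fura-2, since UV degrades nifedipine and makes some other dihydropyridines fluoresce. Keep those stocks in dim light.

Read repeatedly through that incubation. Nifedipine alone can raise calcium in some fibroblasts, even at 1 µM, and a raised baseline or depleted stores can mimic inhibition. Yours may not do this, but flag any drug that raises the signal above vehicle.

Twelve drugs at 1 and 10 µM in triplicate take 72 wells. Use the remaining 24 for twelve vehicle wells with angiotensin II, four with buffer injection, four with 10 µM losartan plus angiotensin II, and four without dye. Scatter replicates and controls across the plate, and match DMSO at 0.1%.

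For the response, read from the bottom at about 490/525 nm once a second. Record 15 seconds of baseline, inject 25 µl of fivefold angiotensin II, and follow for 75 seconds, using an injection speed at which buffer alone does little. Well by well, that takes nearly two and a half hours, so stagger loading and drug additions, or more simply split it across three plates, each with controls. Add ionomycin to 2 to 5 µM afterwards.

Express peak change over baseline and area under the curve relative to vehicle, check raw baselines for drug fluorescence, and repeat on three preparations before running full curves on hits. The dihydropyridines may barely affect the peak, which mostly comes from store release, and inhibition seen only at 10 µM is weak evidence for L-type channels. Before crediting those channels, check that 50 mM KCl, replacing equimolar NaCl, evokes entry, and that the drug blocks it without raising calcium itself.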